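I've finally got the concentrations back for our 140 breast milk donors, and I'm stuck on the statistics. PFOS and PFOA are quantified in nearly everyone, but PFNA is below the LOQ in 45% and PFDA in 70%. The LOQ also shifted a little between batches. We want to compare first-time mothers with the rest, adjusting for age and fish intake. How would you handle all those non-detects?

I'd use left-censored (Tobit) regression on log concentrations, giving each non-detect its own batch's LOQ. That handles the shifting limits and avoids the bias from substituting LOQ/2. Include parity group, age and fish intake, and exponentiate the parity coefficient to get an adjusted geometric mean ratio.

In R, use survreg from the survival package with Surv(value, quantified, type = "left") and dist = "lognormal", where value is the LOQ for non-detects and quantified is 1 or 0.

- For PFOS and PFOA, this gives essentially the same answer as ordinary regression on logs.
- PFNA, with about 77 quantified values, should model well.
- PFDA has only about 42, so treat it as exploratory. Cross-check with logistic regression on being above or below the highest batch LOQ, since plain detection means different things in different batches.

Check that the parity groups are spread across batches, and add batch as a sensitivity analysis. Ask the lab for any measured values below the LOQ, which provide another useful check. If you later need these compounds as predictors or in a sum, use multiple imputation bounded by each LOQ.

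In your descriptive table, give the percentage quantified, LOQ range, median and 75th percentile by group, writing "<LOQ" where a percentile falls below it.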